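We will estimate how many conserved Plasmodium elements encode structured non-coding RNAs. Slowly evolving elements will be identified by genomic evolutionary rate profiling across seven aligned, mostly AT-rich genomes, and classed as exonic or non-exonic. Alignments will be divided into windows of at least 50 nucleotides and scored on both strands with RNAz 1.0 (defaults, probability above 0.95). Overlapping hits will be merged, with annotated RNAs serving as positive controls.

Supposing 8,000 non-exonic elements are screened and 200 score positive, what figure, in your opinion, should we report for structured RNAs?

RNAz classifies an alignment by whether its sequences fold more stably than expected for their composition and whether they share a structure. Its probability reflects separation of its training examples, so a cutoff of 0.95 does not mean that 95% of hits in a genomic screen are real. Version 1.0 also ignores dinucleotide composition, which affects stacking energies. Very AT-rich, repetitive Plasmodium sequence is poorly represented by its training data, and stretches of alternating A and T readily form apparent hairpins.

Here, 200 of 8,000 elements is 2.5%. Even a rough false positive rate of 1% per test, applied to two strands and one or more windows per element, could give somewhere from 100 to several hundred hits. Background could therefore account for the entire result. Merging overlaps prevents double counting, and recovering annotated RNAs measures sensitivity, but neither measures that background.

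I would report 200 candidates and give no estimate of the number of structured RNAs yet. Run the identical pipeline on randomized alignments that preserve dinucleotide content, gaps and local conservation, then report the excess over that control with its uncertainty. If the control gave 170 hits, for example, the excess would be only about 30 and hard to distinguish from zero. Individual candidates would still need support from compensatory substitutions and evidence of a transcript.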